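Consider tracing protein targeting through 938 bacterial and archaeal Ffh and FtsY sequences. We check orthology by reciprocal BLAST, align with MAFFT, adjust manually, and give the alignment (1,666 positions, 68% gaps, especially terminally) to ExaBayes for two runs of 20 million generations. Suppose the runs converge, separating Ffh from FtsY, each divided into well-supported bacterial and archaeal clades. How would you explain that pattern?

Ffh, the signal-binding protein of the signal recognition particle, and FtsY, its receptor, share a homologous NG GTPase domain. Your tree therefore contains two paralogues, each repeating the same division of organisms, and the order of those splits is what needs explaining.

I would first ask whether an alignment with 68% gaps could manufacture that pattern. The ends are expected to be gappy, since FtsY has a variable N-terminal region and Ffh has its own C-terminal M domain. Gaps are treated as missing data, and the roughly 300 residues of the NG core should align well. Forcing unrelated ends together could distort branch lengths, particularly between the paralogues, but it is unlikely to create the same bacterial and archaeal division twice. Rerunning on the NG domain alone would show how much the ends contribute.

The other concern is that the long branch joining the paralogues could be attracted to the long branch between the domains within each family. Convergence would not reveal this, because both runs use the same model. That limits how firmly this one gene pair can root the tree of life. It does little to undermine an ancient duplication, however, since both proteins occur throughout both domains, and a later origin would require the transfer and near-universal establishment of both partners.

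The best explanation is that an ancestral GTPase gene duplicated before the last universal common ancestor, and its copies specialised into Ffh and FtsY. Both were then inherited as bacteria and archaea diverged. The split between the proteins records the duplication, while the split within each records the separation of the domains, so each paralogue serves as the other's outgroup. The common ancestor therefore probably already targeted proteins to a membrane using a particle and a receptor. Your pattern requires no transfer between the domains, although transfers within either remain possible.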